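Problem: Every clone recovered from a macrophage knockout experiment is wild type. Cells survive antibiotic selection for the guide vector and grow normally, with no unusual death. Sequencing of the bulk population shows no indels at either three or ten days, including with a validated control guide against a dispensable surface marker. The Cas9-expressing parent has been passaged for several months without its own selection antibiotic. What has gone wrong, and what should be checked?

The parent has most likely lost or silenced Cas9 during months without selection. Surviving the antibiotic shows only that the guide vector arrived. Failure of a validated guide against a dispensable gene, with no early indels or death, points to the editing machinery rather than loss of lethal knockouts.

Check these in order:

- Blot for Cas9 in the current parent beside an early vial. Intracellular staining is useful too, because it reveals whether only a minority still express it.
- Put the same control guide preparation into current cells and early or known active Cas9 cells, then stain for the marker after seven days. Editing only in the latter confirms that the parent is at fault.
- If neither edits, sequence the guide vector, checking the U6 promoter, spacer and scaffold, and confirm that the antibiotic kills untransduced cells.
- If the marker disappears but sequencing still looks wild type, check that the amplicon spans the cut site.

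The best fix is to thaw early cells, restore Cas9 selection and confirm roughly 80% or better marker loss before repeating. Reselecting the old culture is less reliable, because resistance can persist without useful Cas9 activity. If there is no good vial, transduce Cas9 afresh or electroporate Cas9 protein with synthetic guides, which avoids silencing altogether. Bank plenty of validated cells, and check bulk editing before picking any more clones.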